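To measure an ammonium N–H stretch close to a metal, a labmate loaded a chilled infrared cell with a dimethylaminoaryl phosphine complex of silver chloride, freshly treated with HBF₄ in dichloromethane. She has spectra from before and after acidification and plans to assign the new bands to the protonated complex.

Those assignments could describe a ligand that has lost its metal. Triflic acid can expel AgCl even in the cold, leaving phosphonium, and HBF₄ probably can too, although this is untested. Use one equivalent of HCl at dry ice temperature instead. Chloride apparently holds silver on phosphorus as an ammonium dichloroargentate zwitterion. Because support comes from a single ligand, check a cold portion by proton-decoupled ³¹P NMR, warming from −70 °C to between −60 and −50 °C to reveal the Ag–P doublet. Keep the infrared cell at or below −50 °C to limit decomposition.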